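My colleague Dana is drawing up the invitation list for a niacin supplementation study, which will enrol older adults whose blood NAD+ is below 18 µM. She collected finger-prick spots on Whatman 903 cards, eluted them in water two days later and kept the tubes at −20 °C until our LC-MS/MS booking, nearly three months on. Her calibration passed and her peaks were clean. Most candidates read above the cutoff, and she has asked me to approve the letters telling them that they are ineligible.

I would hold the letters, because these readings could turn away the very people the study needs.

Dana's decision would be safe if storage could only destroy NAD+. Untreated cards do lose roughly 40% in two days at room temperature. Once the blood is eluted in water, however, NAD+ can climb to two or nearly three times its starting level, even at −20 °C. Enzymes probably survive drying and make it from related metabolites.

The reading is approximately true concentration × card retention × uncorrected extraction recovery × fold change in the eluate. Suppose a candidate has 15 µM, retention and recovery together are 0.6, and the rise is 2.5-fold. That eligible person reads 22.5 µM.

Good calibration cannot reveal this, since the extra NAD+ really is in the tube. Adding solvent or internal standard now will not reverse it, and the rise is too variable to divide out. I recommend repeating the screen as follows.

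1. Collect new spots on guanidinium-coated DMPK-B cards. Spare spots will do only if their storage has been validated.
2. Refrigerate the cards and extract promptly, as even these lose about a fifth in a month.
3. Elute in water containing labelled internal standard. Inject immediately, or add two volumes of acetonitrile, giving 67%, before freezing. This is the key change to her bench routine.
4. Test card storage and extract storage separately over the real delays, with several donors, some low in NAD+. Require 100 × stored concentration / initial concentration to lie within 85–115%.
5. Compare the full procedure with paired, immediately extracted blood, especially around 18 µM, and then decide eligibility.

The evidence for the rise is limited, and its size in deficient people is unknown, so Dana needs those last two checks before anyone gets a letter.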